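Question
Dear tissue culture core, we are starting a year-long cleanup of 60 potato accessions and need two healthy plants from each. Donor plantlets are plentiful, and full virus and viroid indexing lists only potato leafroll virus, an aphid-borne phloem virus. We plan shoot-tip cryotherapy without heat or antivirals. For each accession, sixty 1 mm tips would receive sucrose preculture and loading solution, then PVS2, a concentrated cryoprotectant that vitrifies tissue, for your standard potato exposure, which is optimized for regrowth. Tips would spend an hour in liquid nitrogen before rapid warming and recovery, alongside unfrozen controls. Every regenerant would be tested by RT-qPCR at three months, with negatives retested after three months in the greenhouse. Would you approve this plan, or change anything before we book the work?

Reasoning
The plan depends on whether any infected cell survives to contribute to the new shoot. A 1 mm tip contains the apical dome, young leaf primordia and some basal tissue with developing phloem. Leafroll virus can come along in that phloem, but the dome has no mature vascular connection and should be largely free of it. A virus or viroid that invades the meristem would justify heat or antivirals, but full indexing found none.

Preculture, loading and PVS2 then dehydrate the tip. An exposure optimized for regrowth could conceivably protect infected tissue as well. However, the cells that typically survive liquid nitrogen are the small, dense ones of the dome and youngest primordia, while the more vacuolated, differentiated tissue below dies. A phloem-limited virus sits in the part that is lost. Shortening the exposure would therefore risk clean meristems for little gain. An hour in nitrogen is sufficient, since the injury occurs during cooling and warming.

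After warming, dead basal tissue may still carry viral RNA, but this virus is not ordinarily transmitted by sap contact, so reinfection from debris is unlikely. An occasional surviving infected patch could leave a plant below detection at three months. The greenhouse period gives that virus time to multiply in new phloem, and the planned retest addresses it. Unfrozen controls will help distinguish freezing injury from poor growth in culture.

The remaining question is yield, since regrowth varies among genotypes. Even with a pessimistic 20% regrowth and half of those plants clean, sixty tips would give six healthy plants on average, with better than a 95% chance of at least two. An unusually sensitive accession may fall short, but plentiful donors and a year leave room for a repeat. The 3,600 treated tips are substantial but manageable work, with about six months from treatment to final result.

Confidence is high that this will clean up the great majority of accessions on the first pass. The plan is approved as written, and the work can be booked.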